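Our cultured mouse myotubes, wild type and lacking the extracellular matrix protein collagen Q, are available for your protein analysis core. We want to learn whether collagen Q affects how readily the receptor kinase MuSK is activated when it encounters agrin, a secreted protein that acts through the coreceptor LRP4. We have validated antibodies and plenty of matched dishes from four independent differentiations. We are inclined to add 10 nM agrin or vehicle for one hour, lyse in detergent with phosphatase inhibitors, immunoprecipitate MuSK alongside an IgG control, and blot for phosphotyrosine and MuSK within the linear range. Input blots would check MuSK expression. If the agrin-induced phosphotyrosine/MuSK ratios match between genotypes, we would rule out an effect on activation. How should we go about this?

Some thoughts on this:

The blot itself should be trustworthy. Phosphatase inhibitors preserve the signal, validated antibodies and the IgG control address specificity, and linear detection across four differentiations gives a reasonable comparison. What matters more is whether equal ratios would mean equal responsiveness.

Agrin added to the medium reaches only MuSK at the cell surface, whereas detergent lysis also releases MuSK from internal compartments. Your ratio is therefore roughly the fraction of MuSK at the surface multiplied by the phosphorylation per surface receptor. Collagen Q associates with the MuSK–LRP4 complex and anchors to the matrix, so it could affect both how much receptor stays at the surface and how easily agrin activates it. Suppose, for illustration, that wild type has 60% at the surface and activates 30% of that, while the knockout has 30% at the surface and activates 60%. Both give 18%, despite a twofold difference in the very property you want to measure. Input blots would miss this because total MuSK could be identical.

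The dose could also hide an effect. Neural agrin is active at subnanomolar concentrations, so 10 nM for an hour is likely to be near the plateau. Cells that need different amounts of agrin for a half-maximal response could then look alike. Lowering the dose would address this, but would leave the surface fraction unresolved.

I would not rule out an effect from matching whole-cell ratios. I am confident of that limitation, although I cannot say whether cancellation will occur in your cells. The missing quantity is how much MuSK is exposed when agrin arrives. When should that be measured? Activated receptor kinases are often internalized, so after an hour the surface may have lost the very molecules that responded. Your spare matched dishes let you count the starting pool in unstimulated cells, while whole-cell immunoprecipitation still collects phosphorylated receptor wherever it has moved.

I would run your assay with vehicle and 0.1, 1 and 10 nM agrin, and label parallel untreated dishes of each genotype with membrane-impermeant biotin. Capture the labelled proteins on streptavidin and blot for MuSK against a stable surface loading control, confirming that a cytosolic protein is absent. Within each differentiation, divide the induced phosphotyrosine/MuSK ratio by relative surface MuSK, multiplying by relative total MuSK if the inputs differ. Report overall phosphorylation, surface abundance and this corrected value together. I am confident this is a more informative test, although the corrected value remains an index of responsiveness and cannot prove direct regulation.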